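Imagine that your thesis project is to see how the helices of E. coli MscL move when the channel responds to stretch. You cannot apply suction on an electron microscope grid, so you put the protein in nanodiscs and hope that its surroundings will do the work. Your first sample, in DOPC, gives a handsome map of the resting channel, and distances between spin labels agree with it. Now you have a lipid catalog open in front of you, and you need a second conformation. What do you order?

Many of you will say a short lipid, assembled near its melting point, because the channel gets flatter as it opens. You learned that from liposomes, and in a disc it can send you in the wrong direction. MscL stays closed in DMPC discs. Order DSPC, which is long and saturated and melts around 55 degrees Celsius, and assemble it far below that temperature.

Why would that work? Perhaps the disc captures too few lipids. The belt fixes the area, so those lipids spread out and pull on the protein. That remains a hypothesis, and the evidence extends only to this channel. Cold alone is not enough, since chilling DMPC does not do it.

At the bench, you dissolve DSPC in buffer with 20 millimolar cholate and 0.05 percent DDM. Mix His-tagged channel, untagged MSP1D1 and lipid at a molar ratio of one to one to eighty, checking that several lipid rings will fit. Wait forty minutes at room temperature, remove detergent with beads overnight at four degrees, and catch the loaded discs on nickel. Resist adding heat or lipid to raise the yield, because either might weaken the effect. Make DOPC discs alongside.

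Before you freeze grids, run DEER with labels at a tolerant site on a moving helix. A pentamer gives two distances per state, and reducing the pump efficiency limits multispin artifacts. Normalize your measured distribution and the simulated closed one so that each sums to one. For their overlap, multiply them bin by bin, take square roots and add. For the earth mover's distance, add the absolute gaps between their cumulative curves and multiply by the bin width. You want reproducibly less overlap and more distance than DOPC gives.

Then collect plenty of movies and classify without symmetry, looking for squat side views and wider pores. Confirm by hydrogen-deuterium exchange, where uptake should rise at the pore entrance. And write "expanded" in your thesis, because fully open means a pore of nearly thirty ångströms.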